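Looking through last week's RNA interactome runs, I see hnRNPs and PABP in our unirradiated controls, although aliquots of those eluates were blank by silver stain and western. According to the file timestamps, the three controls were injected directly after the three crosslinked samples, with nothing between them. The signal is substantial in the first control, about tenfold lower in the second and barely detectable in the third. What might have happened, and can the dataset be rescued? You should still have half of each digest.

This is almost certainly carryover in the LC system, and the dataset should be recoverable. Peptides retained in the injector, trap or column wash out over subsequent runs, which fits both the steep decline and your blank gels. The crosslinked runs should still be sound, but the contaminated controls will understate enrichment.

Here is how I'd use the remaining digests.

1. We should wash the needle, loop, trap and column, then run blanks until the strongest hnRNP and PABP peptides reach baseline. If they persist, the trap or rotor seal may need replacing.

2. We would then inject a small portion of the first control. If it is clean, that confirms carryover. If the signal returns after a clean blank, it is in the digest, probably from cross-contamination during preparation, and we should digest fresh aliquots of your eluates. Faint traces are normal, since MS can detect what gels miss.

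3. Next we would run all three controls, followed by the three crosslinked samples, with a wash and blank after each crosslinked run. Repeating all six avoids confounding treatment with run date. We should inject equal fractions of each digest and reserve some for another attempt.

4. The new runs should be analyzed on their own, without matching between runs or global normalization across the two groups, as both can inflate nearly empty controls. Proteins consistently found only after crosslinking should be reported as a separate list.

If the digests and eluates prove unusable, the third control is your best estimate of background. It supports a provisional, conservative list, but proper statistics would need a new matched set. I wouldn't subtract a fitted decay, because peptides wash out at different rates.

Please keep any remaining eluate frozen, and mark the controls on future submissions so that they go first in the queue.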